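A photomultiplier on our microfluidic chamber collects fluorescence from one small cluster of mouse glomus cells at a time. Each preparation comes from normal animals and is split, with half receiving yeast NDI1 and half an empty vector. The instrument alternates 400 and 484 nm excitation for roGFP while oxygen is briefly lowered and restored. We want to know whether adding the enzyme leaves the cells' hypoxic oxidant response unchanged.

Ordinarily one would monitor the intermembrane space and take a preserved rise to mean that nothing changed. Yet a probe there responds alike to local peroxide and peroxide arriving from elsewhere.

To find a better readout, let a be the matrix oxidant production lost when oxygen drops. Let b be the production gained when reduced ubiquinone backs up and stalls matrix-facing NDI1. Empty-vector cells change by −a, and NDI1 cells by b − a. In glomus cells, b apparently exceeds a despite intact complex I. The halves thus move oppositely in the matrix while both rise outside it.

It follows that roGFP belongs in the matrix. Because the detector sums all green light, omit GFP markers and subtract background at each wavelength. Record continuously, form R = F400/F484, and evaluate ΔR = R(hypoxia) − R(baseline) while oxygen is still low. Verify reversibility, then responsiveness to 0.1 mM hydrogen peroxide.

Negative ΔR with empty vector and positive ΔR with NDI1 indicate altered compartmentalization. The leak term is inferred and the evidence modest, so check both signs in pilot clusters.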